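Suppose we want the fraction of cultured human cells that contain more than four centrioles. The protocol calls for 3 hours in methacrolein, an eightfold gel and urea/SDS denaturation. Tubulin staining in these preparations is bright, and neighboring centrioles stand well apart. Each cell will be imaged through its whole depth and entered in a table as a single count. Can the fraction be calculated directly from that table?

Begin with how an image becomes a count. Each centriole yields one stained barrel, and that barrel is recorded if it is visible, lies within the stack and can be told from its neighbors. When those conditions hold, a cell with n centrioles yields n objects.

Expansion multiplies each barrel's diameter by some local factor. In some human cells prepared this way, hours of methacrolein anchoring hold that factor to about five while the gel reaches about eight. Anyone dividing a diameter by the gel factor would therefore get too small a size.

This table, however, contains only counts. The barrels are bright and separate, and the stacks cover whole cells, so all three conditions hold. A narrower barrel still contributes exactly one to n.

It follows that if k of N cells contain more than four centrioles, the required fraction is k/N. Neither expansion factor enters the expression. Keep the 3-hour protocol, and calculate k/N directly for each independent culture.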